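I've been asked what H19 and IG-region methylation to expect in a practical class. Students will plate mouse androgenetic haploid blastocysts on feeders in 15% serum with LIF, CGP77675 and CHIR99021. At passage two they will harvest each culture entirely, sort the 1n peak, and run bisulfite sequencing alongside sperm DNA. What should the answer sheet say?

Feeder DNA might seem a threat, but collecting the 1n peak excludes those cells. More interesting is that we'll measure an inherited mark in a medium chosen for getting growth started. Such marks can ebb over repeated divisions. With this recipe, both regions lose methylation during prolonged culture, probably because of serum, so continuing lines keep their inhibitors and LIF but move into serum-free N2B27 after one or two passages.

That loss takes extended passaging, and our cultures end just when the change would be due. Early cells in this medium retain their imprints well, and the outgrowths need serum in order to be passaged at all. I'll leave the recipe alone and write that both regions should be highly methylated, broadly like sperm, with some variation between cultures.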